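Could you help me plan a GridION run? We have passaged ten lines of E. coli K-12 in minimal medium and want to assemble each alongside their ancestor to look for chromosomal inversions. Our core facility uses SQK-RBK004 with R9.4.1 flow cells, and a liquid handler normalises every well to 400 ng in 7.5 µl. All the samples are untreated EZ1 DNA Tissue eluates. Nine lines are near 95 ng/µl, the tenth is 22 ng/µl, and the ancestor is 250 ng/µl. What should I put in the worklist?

A worklist based on mass alone would give your weakest samples the most elution buffer. More than 2 µl of EZ1 eluate reportedly inhibits this library preparation, with sodium azide a possible cause. Most of your wells would receive 4.2 µl, so they could sequence poorly despite holding the requested mass. Automation does not change that chemistry.

1. Override the normalisation. For EZ1 eluates, transfer whichever is smaller, 2 µl or 400 divided by the concentration in ng/µl. Bring each well to 7.5 µl with nuclease-free water.
2. Enter 2 µl of extract and 5.5 µl of water for the nine similar lines. Each gets 190 ng. Accept this, because approximately 125 ng can suffice to close a chromosome. Skip cleanup even if A260/230 is low, as the buffer depresses that ratio.
3. Enter 1.6 µl and 5.9 µl of water for the ancestor, which reaches 400 ng within the limit.
4. Exchange the buffer of the weak line, which would otherwise supply just 44 ng. Bind the eluate to 1× AMPure beads, mix by flicking, wash, and elute in about 20 µl of water. Measure it again, then use 400 divided by the new concentration, up to 7.5 µl, topping up with water.
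5. Sequence towards at least 50× per barcode. Expect trouble below about 30×, a mean read length of 2 kb or a read N50 of roughly 3 kb. If good DNA gives few reads, consider buffer carryover before raising the input.
6. Assemble with Flye, and try another assembler on any chromosome left open. Long repeats may still prevent closure.

These figures rest on limited evidence, and neither the strength nor the cause of the inhibition is confirmed. You can check beforehand by barcoding one line at several eluate volumes alongside a bead-cleaned control. Do that also if the facility changes buffer or chemistry.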